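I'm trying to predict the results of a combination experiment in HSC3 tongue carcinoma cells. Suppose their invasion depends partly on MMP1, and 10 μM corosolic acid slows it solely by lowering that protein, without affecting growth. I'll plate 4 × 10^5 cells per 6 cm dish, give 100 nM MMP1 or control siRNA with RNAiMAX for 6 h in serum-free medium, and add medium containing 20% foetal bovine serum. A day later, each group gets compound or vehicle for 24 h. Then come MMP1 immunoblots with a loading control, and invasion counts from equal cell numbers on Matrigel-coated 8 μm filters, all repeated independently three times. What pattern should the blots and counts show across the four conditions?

I'll start with timing. The compound goes on about 30 h after transfection begins, the blots come at about 54 h, and invasion finishes around 72 to 78 h. Silencing usually holds for three or four days, and MMP1 is secreted, so the cellular pool should turn over well within that window. Two or three divisions are unlikely to dilute away a 100 nM transfection.

Could transfection itself lower MMP1 or motility? It could somewhat at that dose, but all four groups receive the same lipid and siRNA load. A sequence-independent effect would shift the shared baseline, and would have to nearly abolish invasion to obscure the comparison. That seems unlikely after a six-hour exposure and recovery in serum.

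What matters more is whether the compound has any MMP1 left to remove. Knockdown typically leaves roughly 10 to 30%. If I assume it leaves 25% and the compound halves whatever is present, the combination leaves about 12%. If, for illustration, 60% of invasion scales with MMP1 and 40% is independent of it, the compound costs 30 points of invasion in control cells but only about seven after knockdown. Only near-complete silencing would remove its effect entirely.

So I expect control siRNA with vehicle to be highest, each single treatment to be lower, and the combination to be lowest on both readouts. In the order control, compound alone, MMP1 siRNA alone and both, my rough figures are 100, 50, 25 and 12 for the blots, with an even loading control, and 100, 70, 55 and 48 for invasion. The counts should approach a floor above zero, and the last two may be hard to separate with three repeats. A further drop with the combination would be fully consistent with action solely through MMP1 and would not by itself imply a second target.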